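How can measuring more reveal less? In worms kept at 25°C, diet mainly alters early deaths. A test spanning the whole survival curve can miss the benefit, because later deaths dilute or offset it.

In blood vessel cells, the regulator DLC1 blocks activation of the signalling protein Rho at the bottom membrane. Whole-cell extracts conceal this because they include active Rho from everywhere else. Both measurements bury a responsive part in a larger whole.

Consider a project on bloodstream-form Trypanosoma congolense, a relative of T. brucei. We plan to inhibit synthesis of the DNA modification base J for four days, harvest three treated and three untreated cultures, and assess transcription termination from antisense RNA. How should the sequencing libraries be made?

Antisense RNA is also a mixture, whose steady members can mask the rest. Polyadenylated molecules may correspond to the early deaths or the bottom membrane. In T. brucei, J loss produces local peaks in poly(A) libraries that rRNA-depleted libraries miss, probably because their baseline antisense is 10–100 times higher. Our inhibitor might likewise appear harmless to termination.

The narrower measurement is not always superior, however. Losing the T. brucei histone variant H4v causes a broad rise that depletion detects and selection largely misses.

Since either pattern is only a suspicion in T. congolense, make both stranded libraries from every sample. Calculate treated-to-untreated ratios within each preparation, in 5 kb windows, and plot them against transcription unit boundaries. If depletion masks the response, peaks should stand out only after poly(A) selection.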